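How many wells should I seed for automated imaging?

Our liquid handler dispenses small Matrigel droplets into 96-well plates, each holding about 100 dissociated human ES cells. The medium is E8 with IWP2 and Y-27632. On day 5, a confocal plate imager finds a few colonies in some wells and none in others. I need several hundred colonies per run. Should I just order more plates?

Change the seeding medium first. E8 has no albumin, and sparsely embedded single cells die in it despite ROCK inhibition, whatever the plate format. Put 1% (w/v) serum albumin plus 10 µM Y-27632 in both the cell suspension and the overlay, keeping 2 µM IWP2. Survival should be similar to that with 10% CloneR, which can replace the albumin and Y-27632. You can drop the albumin after 24 hours.

Labs report mixed results, so before scaling up, run triplicate wells with Y-27632 alone, albumin alone, both, and CloneR.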